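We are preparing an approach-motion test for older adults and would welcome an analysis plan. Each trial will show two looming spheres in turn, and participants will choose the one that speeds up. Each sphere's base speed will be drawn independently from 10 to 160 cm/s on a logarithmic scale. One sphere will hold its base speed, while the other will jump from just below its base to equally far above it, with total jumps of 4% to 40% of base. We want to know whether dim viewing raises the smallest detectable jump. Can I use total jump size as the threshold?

Your two spheres get independent base speeds from a sixteenfold range, and that makes total jump size the right measure.

Centred jumps cause trouble when both intervals share one base speed and the threshold is set beside ordinary speed discrimination. Viewers can then compare starting or finishing speeds, which differ by only half the jump, and quoting the total makes an equally sensitive person seem about 1.4 to 2 times worse. In your design, the random difference between spheres swamps that half jump. Knowing which sphere finished faster is of little use, so participants have to judge the change within each approach.

I would proceed as follows.

1. Express each jump as final speed minus initial speed, divided by that sphere's base speed. A jump from 45 to 55 cm/s around a base of 50 is 20%. State this denominator in your methods.

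2. Use the same speed range and jump sizes in bright and dim viewing. Randomise which sphere changes, counterbalance the lighting order, and allow time for adaptation.

3. Pilot the jump sizes to make sure they take people from near chance to well above 75% correct in both conditions.

4. Fit proportion correct against percentage jump for each participant and light level, with chance fixed at 50% and a small allowance for lapses.

5. Read each threshold at 75% correct. Inspect slow and fast trials separately as well, since one percentage may not describe the whole speed range.

6. Take the logarithm of each person's dim threshold divided by their bright threshold. Calculate the group mean and its confidence interval, then convert back to a ratio.

Report the total jumps as you intended, and conclude that dim viewing raises the threshold if that interval lies above 1.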